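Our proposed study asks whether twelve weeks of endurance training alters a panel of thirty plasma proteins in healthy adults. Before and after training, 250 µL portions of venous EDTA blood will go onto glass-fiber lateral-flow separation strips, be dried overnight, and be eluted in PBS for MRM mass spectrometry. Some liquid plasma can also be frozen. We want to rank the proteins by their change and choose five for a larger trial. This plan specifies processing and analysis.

1. **Standardize position.** Mark the red-cell edge and remove one 1.5 × 1.7 cm piece extending from about 5 to 20 mm beyond it. Do not simply cut the nearest clean material. The first 5 mm delivers almost twice the protein per area of the following 15 mm, across which yield declines by about a further quarter. A cut that drifts between visits could therefore pass for a training effect. Normalization has not been shown to make the first band interchangeable with the rest.

2. **Confirm that the distances apply.** They are established for one design with this blood type, volume and drying time. If our design differs, section three strips from a single draw at 5 mm intervals, elute in equal volumes, and compare raw total protein per area. Omit any elevated band and begin all cuts where the values level out.

3. **Elute and measure.** Use the same PBS volume throughout, and determine total protein in each eluate as well as the panel responses.

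4. **Normalize.** Multiply each response by the mean total protein of all study strips, and divide by the total for its own strip. Even identically cut replicates read high or low as a whole. For proteins that measure well in liquid plasma, this step reduces the average coefficient of variation by more than half, to approximately liquid-plasma precision.

5. **Check repeatability.** Include replicate strips from one draw, and retain proteins with a normalized coefficient of variation below 20%.

6. **Preserve raw data.** Normalization also removes any true change in total protein, so describe the results as changes relative to total protein and show the raw changes beside them.

7. **Verify concentrations.** Compare a target with matched liquid plasma before quoting an absolute level. A minority will differ more than twofold, including hemoglobin, carbonic anhydrase 1 and peroxiredoxin-2, which read high.

8. **Select candidates.** Calculate each participant's log ratio of normalized responses, after versus before. Rank proteins by the size of the mean ratio, with confidence intervals, and advance the five strongest supported changes.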